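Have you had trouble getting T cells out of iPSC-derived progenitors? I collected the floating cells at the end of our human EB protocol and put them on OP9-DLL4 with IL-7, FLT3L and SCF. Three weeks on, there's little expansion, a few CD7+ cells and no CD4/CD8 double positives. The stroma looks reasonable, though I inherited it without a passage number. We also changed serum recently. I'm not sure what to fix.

My best bet is the starting cells. Late floating cells from EB cultures are often myeloid-committed or yolk sac-like, with little T potential. Try dissociating the EBs around day 8 and isolating CD34+ cells, ideally CD43-negative, to capture haemogenic endothelium. If your protocol doesn't specify definitive mesoderm, add about 3 µM CHIR99021 and 6 µM SB431542 around days 2 to 4.

Serum comes next, because OP9 cultures are very lot-sensitive. Compare the old lot if any remains, at 20% in freshly made alpha-MEM. Third is the stroma, which can look fine after losing activity. Stain for DLL4, and replace it with a documented early passage if expression is weak or adipocytes are common.

To separate these, run cord blood CD34+ cells alongside yours in both sera. Strong expansion and CD5+CD7+ cells by two to three weeks point to your progenitors. Failure in one serum implicates that lot, while failure in both suggests stroma or cytokines.

Use 5 ng/mL each of IL-7 and FLT3L, with 30 ng/mL SCF for the first week, and transfer through a 40 micron filter onto fresh stroma every four to five days. Double positives often take four to five weeks, so keep your current plates going, although the poor expansion is discouraging. If the stroma stays unreliable, switch to plates coated with DLL4 and VCAM-1.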